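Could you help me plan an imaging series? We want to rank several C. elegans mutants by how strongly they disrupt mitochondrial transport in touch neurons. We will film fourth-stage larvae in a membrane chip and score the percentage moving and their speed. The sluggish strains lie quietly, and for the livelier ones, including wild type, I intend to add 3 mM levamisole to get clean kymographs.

Give every strain the same treatment. That dose tends to double the moving fraction even inside a chip, so an undrugged mutant with normal transport could seem to have lost half its motility. It also reduces anterograde speed by roughly a quarter, which could hide a real speed defect by slowing your controls.

1. Begin with wild type in the chip, on drugged agarose, and in the chip with drug, using about 15 larvae each and one chip pressure. The supporting evidence is limited, so confirm the effect locally.

2. Standardize the axon segment, recording time, and movement threshold. Make sure that jitter never counts as transport and that faint movers remain visible.

3. Compare moving/total per animal by ANOVA with corrected pairwise tests. If both drugged groups depart similarly from the chip alone, levamisole is responsible. If only agarose differs, investigate mounting.

4. Run the series drug-free if wild type holds still enough. Otherwise, dose all strains equally for equal times.

5. Rank moving fraction and directional speed separately, and never merge drugged and undrugged recordings.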